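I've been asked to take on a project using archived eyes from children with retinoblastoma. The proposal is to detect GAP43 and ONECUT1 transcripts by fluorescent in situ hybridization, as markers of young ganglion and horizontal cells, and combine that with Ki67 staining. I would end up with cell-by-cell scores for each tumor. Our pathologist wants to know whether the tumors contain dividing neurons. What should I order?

I need a cone marker as well. Cycling cone precursors in patient retinoblastomas transcribe GAP43 or ONECUT1, so either signal paired with Ki67 could have me calling a tumor cell a neuron. Staining the next slice won't help, because I have to identify the very cell I'm scoring.

I'll try RXRγ, checking that it labels tumor cells and spares ganglion and horizontal cells in normal retina. Each slide will carry a nuclear dye, Ki67, one neuronal probe and the cone marker. I'll give cone-positive cells their own column and keep only probe-positive, cone-negative cells as possible neurons.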